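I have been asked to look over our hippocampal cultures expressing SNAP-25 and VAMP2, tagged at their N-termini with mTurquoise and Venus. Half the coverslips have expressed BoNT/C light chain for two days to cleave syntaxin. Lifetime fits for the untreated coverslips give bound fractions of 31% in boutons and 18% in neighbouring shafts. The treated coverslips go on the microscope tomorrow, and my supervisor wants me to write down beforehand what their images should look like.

My first thought was zero everywhere, but FRET only needs the two labelled proteins to be close. Losing syntaxin stops fusion, so the post-fusion cis complexes clear and the shafts should fall nearly to background. SNAP-25 and VAMP2 stay associated in boutons, probably as binary complexes promoted by the active zone, although that explanation is an inference. My estimate is untreated bouton minus shaft, or 31 − 18 = 13%. I will predict persistent hotspots at roughly that level or slightly higher, and confirm cleavage by immunostaining and loss of shaft signal.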